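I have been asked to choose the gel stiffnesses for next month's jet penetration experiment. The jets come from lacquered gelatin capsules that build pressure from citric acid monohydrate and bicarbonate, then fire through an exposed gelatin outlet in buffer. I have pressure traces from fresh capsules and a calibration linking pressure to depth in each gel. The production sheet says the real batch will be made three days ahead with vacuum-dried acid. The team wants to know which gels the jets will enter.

I should get the batch made with undried acid in dry air before choosing any gels. My traces describe powder that still holds its own water. Dried powder makes gas more slowly, and the soaking outlet seems to weaken in the meantime. Pressure could fall by more than half, so I would be ordering gels that the jets cannot enter.

I will ask for filling and foil sealing at 15–19% relative humidity, followed by room-temperature storage with no desiccant. That should hold pressure for three days, although we will wait longer for each shot.

If the team needs unchanged timing, the acid must be dried as well. We would then need permeable polyurethane beside the powder, an enteric coat over body and outlet, and 30 minutes in simulated gastric fluid before transfer to intestinal fluid. That design would need its own traces.

Neither route has much evidence behind it. I will measure at least five fresh and five stored capsules, put the stored absolute pressures into the depth calibration, and choose gels that even the weaker shots should penetrate.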